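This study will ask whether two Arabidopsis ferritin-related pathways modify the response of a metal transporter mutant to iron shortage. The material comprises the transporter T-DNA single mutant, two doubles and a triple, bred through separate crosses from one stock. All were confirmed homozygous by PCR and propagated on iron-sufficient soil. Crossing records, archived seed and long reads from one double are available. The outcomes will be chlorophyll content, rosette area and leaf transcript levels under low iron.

**Primary requirement.** We will determine the structure around the shared insertion in every line before interpreting genotype contrasts. The sequenced double cannot vouch for its relatives. A stock may contain several structures that give the same PCR bands, separate crosses can fix different ones, and ample iron may mask their effects.

**Sampling.** We will record the individual founder of each line and extract DNA from the seed generation used for phenotyping.

**Structure.** Each line will receive its own long-read dataset and locus assembly. Because duplications exceeding read length can leave normal-looking flanks, we will also plot windowed depth over 500 kb on each side, divided by the genome-wide median. Ratios near 1, 1.5 and 2 will indicate absent, heterozygous and homozygous duplications. Split reads will establish breakpoints and orientation.

**Screening.** Any variant will be assayed by breakpoint PCR in 59 random plants from each line and the parental stock. By 1 − (1 − p)^n, this gives about a 95% chance of detecting a type present in 5% of plants.

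**Parental phenotypes.** The stock will be grown under low iron and scored plant by plant. Discrete classes will be treated as suggestive of hidden variation.

**Attribution.** The key genotype will be rebuilt with an independent transporter allele, since changing only a partner allele could retain the same rearrangement. We will require the phenotype to recur and will test its cosegregation with any variant. Elevated transcripts across neighbouring genes will support a dosage effect without identifying a causal gene.

**Reporting and limits.** Any line that fails sequencing will be described as homozygous for the insertion with flanking structure undetermined. The precedent for these checks is a single locus, so we assume no particular rate of differences. If a variant occurs only alongside the knockout, we will state that its own effect has not been separated from an interaction between the two.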